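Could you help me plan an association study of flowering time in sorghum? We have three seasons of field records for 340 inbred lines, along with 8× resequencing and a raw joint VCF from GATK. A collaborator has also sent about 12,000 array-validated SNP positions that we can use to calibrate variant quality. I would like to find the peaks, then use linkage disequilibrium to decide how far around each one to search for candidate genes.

Even validated SNPs can have strand-biased or ambiguously mapped reads in your own data. If variant quality score recalibration (VQSR) treats those sites as truth, it learns their defects and lowers its threshold to retain them. The false SNPs that follow make linkage disequilibrium (LD) appear to decay faster, so your search windows could be too narrow. I would proceed this way.

1. Subset your raw VCF to the array positions and discard any with QD < 2, FS > 60, MQ < 40 or SOR > 3. This matters most, so plot the annotations to confirm that the thresholds suit your data.
2. Run VariantRecalibrator on the complete raw VCF, using only the remaining markers for training and truth, with prior=13.
3. Apply the model at 99.9% sensitivity.
4. Compare principal components and LD decay with those from hard-filtered, fully genotyped SNPs in your deepest samples. Evidence for this approach is limited, so the check is worthwhile. Smeared clusters or faster decay call for a stricter tranche.
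5. Run the association tests and set your windows from the accepted SNPs.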